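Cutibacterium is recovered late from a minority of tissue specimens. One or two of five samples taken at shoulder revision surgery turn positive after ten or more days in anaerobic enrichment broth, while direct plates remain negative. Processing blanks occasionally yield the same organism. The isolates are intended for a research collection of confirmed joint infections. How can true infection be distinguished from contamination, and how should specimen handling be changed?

Late, broth-only growth in one or two specimens, with positive blanks, most likely represents contamination from skin or processing. Low-grade infection remains possible, but I'd keep these isolates out of the confirmed collection unless other evidence supports them.

Require at least two independent specimens yielding the same strain, clean batch blanks, and clinical review against the 2018 International Consensus Meeting shoulder criteria. Earlier growth, positive direct plates and neutrophils on histology strengthen the case, although normal histology and CRP do not exclude infection. Store doubtful isolates separately as indeterminate.

For C. acnes, compare several colonies per specimen with the blank isolates by single-locus sequence typing, then resolve matches by genome sequencing. Near-identical isolates in blanks or unrelated patients point to a laboratory source. A match within one patient can still reflect skin carry-in.

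Ask surgeons to take five deep samples, each with fresh instruments, straight into separate containers without touching skin. A skin swab provides a useful comparator. Process in a safety cabinet with closed homogenisation, fresh gloves and a blank for each case. Incubate anaerobic plates and broths for 14 days, keeping broths sealed until turbid or due for terminal subculture, since each opening risks contamination. If blanks still grow, run one for each step and reagent lot to locate the source.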